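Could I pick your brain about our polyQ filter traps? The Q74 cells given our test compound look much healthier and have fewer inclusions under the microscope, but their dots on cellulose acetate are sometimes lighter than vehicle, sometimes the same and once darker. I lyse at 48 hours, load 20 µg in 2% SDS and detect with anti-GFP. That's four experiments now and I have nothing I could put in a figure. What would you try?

I would first make the lysates properly uniform and load a dilution series. Inclusions are large particles that settle quickly and get caught in viscous DNA, so 20 µg aliquots can contain very different amounts. A single dot may also be saturated or clogged, hiding a real difference.

Collect floating and attached cells together. This matters because vehicle cells with the most aggregate may be dying and washing away, while your compound keeps theirs in the sample. Lyse in mild detergent with Benzonase and magnesium for 30 minutes on ice, sonicate briefly, and skip any clearing spin, which would pellet the inclusions. Measure protein, then add SDS to 2% and DTT to 50 mM and heat at 95°C for five minutes.

Load 20, 10, 5 and 2.5 µg in duplicate, each in 200 µL, vortexing just before pipetting. Use 0.2 µm cellulose acetate equilibrated in SDS buffer, apply gentle vacuum and wash twice with 0.1% SDS. Include a short-repeat control such as Q23, and quantify only where signal falls in proportion to load. Blot the same lysates for soluble GFP fusion and a loading control, to catch variable expression or a compound that simply lowers it.

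One experiment should separate the causes. Disagreeing duplicates point to mixing or filtration, and dots that don't fade on dilution point to saturation. If cell loss is responsible, trapping the floating cells separately will show it, and a 24 hour harvest should be cleaner. Once the assay behaves, do three independent repeats, each normalised to vehicle on the same membrane.

If the dots are then consistently unchanged, that may be the real result. Your compound could reduce visible inclusions while leaving smaller SDS-insoluble aggregates, which SDD-AGE can help reveal. In that case I would build the figure around blinded counts of inclusions per GFP-positive cell and a viability assay, with the filter trap alongside.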